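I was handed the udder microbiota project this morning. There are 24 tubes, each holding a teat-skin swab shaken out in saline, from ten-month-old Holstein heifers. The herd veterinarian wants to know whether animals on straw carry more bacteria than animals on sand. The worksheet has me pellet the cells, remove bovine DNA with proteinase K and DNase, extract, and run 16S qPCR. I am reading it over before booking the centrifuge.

Does anything need to go in ahead of that spin? If these were raw milk samples, I would add EDTA first, since casein would form a clotted pellet and a quick treatment afterward would leave me with severalfold less signal in this workflow. But these are skin swabs from heifers too young to be lactating. With no milk in the tubes, I have no casein to worry about. I will pellet them directly, follow the worksheet for both bedding groups, and take an unused swab through as my blank.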